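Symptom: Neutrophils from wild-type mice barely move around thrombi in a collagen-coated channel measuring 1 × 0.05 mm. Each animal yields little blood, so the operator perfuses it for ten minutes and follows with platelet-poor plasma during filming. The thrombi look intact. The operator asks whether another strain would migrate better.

The platelet supply ends just as filming begins. Upstream crawling appears to depend on thrombi that are still growing, so intact thrombi under plasma may leave healthy cells slow and aimless.

Before changing strains, label hirudinated whole blood directly and keep it running at 100 s⁻¹ through ten minutes of growth and twenty of imaging. From Q = γwh²/6, this channel needs 2.5 µL/min, or just 75 µL plus dead volume. Mouse cells may behave differently, so compare speed and direction against a separate channel switched to plasma.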